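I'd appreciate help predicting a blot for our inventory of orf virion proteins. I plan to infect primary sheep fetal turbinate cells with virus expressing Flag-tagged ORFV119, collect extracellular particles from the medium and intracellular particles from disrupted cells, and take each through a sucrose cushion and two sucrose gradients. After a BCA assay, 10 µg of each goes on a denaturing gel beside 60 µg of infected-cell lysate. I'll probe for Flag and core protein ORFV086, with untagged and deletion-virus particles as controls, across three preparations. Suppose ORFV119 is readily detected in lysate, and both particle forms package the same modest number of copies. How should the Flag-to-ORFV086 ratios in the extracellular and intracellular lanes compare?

Let's imagine we get a much higher ratio in the intracellular lane, with every control clean, and work backwards. Untagged and deletion particles show that the band is really Flag-ORFV119, but they cannot show that it was inside a virion. Disrupting cells could release ORFV119 on membranes or aggregates that travel with the particles, and those controls would still be blank.

How much would we need? Suppose, roughly, that 5% of our 10 µg is cellular material after a cushion and two gradients. That is 0.5 µg, under 1% of the lysate load. If the true virion band were a tenth as strong as the lysate band, ordinary carryover would add less than 10%. Doubling it would require contaminants about tenfold enriched in ORFV119 that band with virions twice. That is possible, but ready detection in lysate doesn't imply it.

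We might also worry that the extra envelope means fewer extracellular particles per 10 µg. That lowers Flag and ORFV086 together, so it cancels.

We should therefore expect about equal Flag-to-ORFV086 ratios, comparing the same processed ORFV086 band at unsaturated exposures. If a substantial intracellular excess does appear, we should test protease protection before calling it a packaging difference.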